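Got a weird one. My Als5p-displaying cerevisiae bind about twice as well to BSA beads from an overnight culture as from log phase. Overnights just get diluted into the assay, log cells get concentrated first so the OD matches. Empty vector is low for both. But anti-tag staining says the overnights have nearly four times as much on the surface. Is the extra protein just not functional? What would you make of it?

The extra protein may be fine. I'd suspect two other things first:

1. Only your log cells get concentrated. Als5p is force-activated, so even one spin with gentle resuspension could boost their initial binding enough to explain much of the mismatch. Skip the spin and dilute the overnights to match. Grow both in buffered medium and assay them directly, checking that the pH agrees. Spinning both identically removes the overnights' spent medium, but compares activated cells.
2. Binding isn't proportional to display. Once beads fill up or cells have enough adhesin to stick, more adds little. Try fewer cells per bead and a shorter incubation.

Compare both cultures, unspun and spun back into their own medium, at 2, 5 and 10 minutes (longer assays activate cells themselves). Match by cell count, since cells per OD changes with growth phase. A wider gap between unspun cultures than you usually see implicates handling, while a wider gap early suggests saturation. If neither appears, stain for the Als5p N-terminal region, since a tag can survive on clipped protein.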